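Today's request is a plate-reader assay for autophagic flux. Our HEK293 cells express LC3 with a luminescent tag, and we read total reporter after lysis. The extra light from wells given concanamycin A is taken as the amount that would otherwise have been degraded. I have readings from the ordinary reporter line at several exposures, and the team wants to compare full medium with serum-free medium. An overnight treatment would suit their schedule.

What else could change the light? The drug might alter reporter synthesis, other routes of disposal or cell number. A well gives me one total, so a strong signal from viable cells cannot tell me that autophagy is responsible. I need to see when the drug starts affecting cells that have no autophagy to block.

First I'll put the identical reporter into a matched ATG7 knockout and verify the defect, since substantial leftover autophagy would spoil the logic.

Then I'll plate both lines in both media, with drug or vehicle, and read at 30, 60, 90 and 120 minutes, adding later points because total protein may change slowly. I want three independent runs. Sister wells will give viable cell numbers for normalization and warn me if the knockout suffers without serum. Others, loaded overnight with FITC-dextran and TRITC-dextran, should show yellow compartments under the microscope once acidification fails.

For every line, medium and time, Δ will be mean normalized signal with drug minus that with vehicle. The knockout may be brighter to begin with, so only its Δ counts.

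The floor is the first time with impaired lysosomes and a consistently positive parental Δ. The ceiling is where knockout Δ begins to stray from zero, or earlier if the signal saturates or cells decline. I'll fix one time between them for both media and accept a weaker signal from an unfinished block. Overnight is allowed only if it fits. I must run the chosen time itself and see that the confidence interval for knockout Δ excludes anything that could change the serum comparison. With no usable interval, I'll revisit the dose or compound.

The team will get log2(drug/vehicle) for each run, plus Δ and both means so that baseline shifts are visible. I'll corroborate with protease inhibitors after their own calibration, and note that the values are relative and could include real autophagy induced by the drug.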